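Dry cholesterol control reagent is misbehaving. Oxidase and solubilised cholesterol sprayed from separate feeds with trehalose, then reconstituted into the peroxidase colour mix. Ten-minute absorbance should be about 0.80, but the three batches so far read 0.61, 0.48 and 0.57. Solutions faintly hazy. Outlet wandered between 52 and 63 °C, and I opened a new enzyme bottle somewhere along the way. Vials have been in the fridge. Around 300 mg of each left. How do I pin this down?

My best bet is that some cholesterol came out of its solubiliser during drying, which would explain both the haze and the low colour. Oxidase damage comes next, then a weaker new bottle or damp vials.

Start with your worst batch, using one assay portion per test.

1. Read it for 30 minutes beside an undried mixture, blanking for haze with powder in mix lacking chromogen. Creeping up to 0.80 means slow dissolution or weak enzyme. If the control is also low, check the reagents first.

2. Reconstitute with about 0.5% Triton X-100. If the haze clears and colour recovers, raise the solubiliser to cholesterol ratio in the feed, trying double first, or switch to methyl-beta-cyclodextrin.

3. Add oxidase of known activity to another portion. Recovery points to insufficient enzyme, so compare both bottles if possible and dose by measured units. If they match, steady the outlet near 60 °C and try 0.05% polysorbate 20 in the enzyme feed.

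4. If neither helps, add cholesterol standard. A full response to the spike means cholesterol is missing, through unequal feed delivery or reaction in damp powder. Weigh the feeds delivered, vacuum dry the product and store it with desiccant.

Let vials reach room temperature before opening to avoid condensation. If the haze persists, dry the oxidase alone and supply the cholesterol in the reconstitution liquid.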